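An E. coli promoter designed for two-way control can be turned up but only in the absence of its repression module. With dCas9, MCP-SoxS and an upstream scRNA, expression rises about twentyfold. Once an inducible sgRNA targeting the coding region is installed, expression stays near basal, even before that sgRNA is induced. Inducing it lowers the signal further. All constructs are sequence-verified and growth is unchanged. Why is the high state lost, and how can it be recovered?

The uninduced sgRNA is most likely leaking, and a plain sgRNA seems to capture dCas9 better than an MS2 scRNA, so even a little can both displace the activator and repress. dCas9 bound in the coding region blocks elongation however well the promoter is activated. Induction then simply completes the repression.

I would first put the repressing spacer on the same MS2 scaffold as the scRNA, so they compete evenly. It should still repress from the coding region despite recruiting SoxS. Supply enough MCP-SoxS for both guides.

The imbalance varies between setups, so also test a non-targeting spacer in the original cassette. If activation returns without inducer, the problem is leaky repression. If it stays low or falls on induction, suspect competition, and reduce guide expression if matching scaffolds is not enough. Raising dCas9 modestly may partly help.

If leak persists, tighten and weaken the repression module. Put the guide on a low copy plasmid or the chromosome, supply more of its promoter's repressor, and place a strong terminator upstream. With an arabinose or lac promoter, 0.2% glucose also helps in the uninduced state. Then compare the full spacer with versions trimmed from the 5′ end to about 14, 12 and 11 nucleotides, though trimming alone may not restore activation.

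Test each with and without inducer, and choose the one closest to the twentyfold high state that still switches off. If none does, try spacer mismatches or a weaker site on the template strand. Pregrow without inducer, since repression takes several generations to wear off.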